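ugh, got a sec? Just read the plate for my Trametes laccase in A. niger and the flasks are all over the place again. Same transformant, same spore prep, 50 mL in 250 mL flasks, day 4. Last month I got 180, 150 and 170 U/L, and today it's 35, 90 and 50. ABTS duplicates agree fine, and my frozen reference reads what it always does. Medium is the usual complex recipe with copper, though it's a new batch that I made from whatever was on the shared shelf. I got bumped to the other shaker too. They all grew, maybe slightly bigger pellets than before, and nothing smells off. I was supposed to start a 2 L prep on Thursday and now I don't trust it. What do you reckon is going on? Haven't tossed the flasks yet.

My best bet is the new medium, particularly the copper or a different peptone or yeast extract. Your duplicates and reference clear the assay, and all three flasks dropping together points to something they shared. Laccase needs copper to be active, so the wrong stock can give you normal growth and little activity. A different nitrogen source can also shift the pH, and if A. niger takes it down towards 3, acid proteases become a problem.

The shaker comes second. A smaller orbit or lower speed means less oxygen and bigger pellets, which would fit the scatter too. Slower growth could also have simply delayed the peak.

Keep the flasks going. Measure their pH today, check which bottles you used, and compare the shakers' orbit, speed and actual temperature. Freeze some supernatant from each, then incubate another aliquot with 0.5 mM copper sulfate for a few hours in the cold, alongside an untreated one and a medium blank with copper. A rise points to copper shortage, though no rise doesn't exclude it, since loading after secretion can be poor. Assay the flasks again on days 5 and 6 in case they're just late.

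The deciding test is to set up the suspect medium and a fresh batch on both shakers, in duplicate, all at about a million spores per mL. Use last month's ingredients and a new copper stock for the fresh batch. If the loss follows the medium, replace it, adding 100 mM citrate or MES at around pH 6 if it was turning acidic. If it follows the shaker, reclaim your spot or try another 30 to 50 rpm. If everything is low, grow fresh spores from your frozen stock, as stored suspensions lose viability.

I'd hold the 2 L prep until that reads out. If Thursday can't move, use fresh medium and the old shaker, and split it across many flasks at your usual fill ratio.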